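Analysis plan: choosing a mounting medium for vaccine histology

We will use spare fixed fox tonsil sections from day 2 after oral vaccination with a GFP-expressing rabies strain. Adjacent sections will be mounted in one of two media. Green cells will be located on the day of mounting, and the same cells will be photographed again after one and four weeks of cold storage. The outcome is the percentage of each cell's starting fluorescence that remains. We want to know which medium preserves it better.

Select cells directly by GFP and compare each with its own starting brightness. No viral antigen stain is needed.

Selection by GFP would deserve more thought if the outcome were the number of infected cells. In tonsils like these, some cells are positive for nucleoprotein without being detectably green, in a proportion that has yet to be quantified, so a green count could come up short. Here the outcome is the survival of fluorescence that is present at mounting. A cell without that fluorescence has none to preserve, and leaving it out cannot affect which medium performs better.

The analysis will proceed as follows.

1. Assign adjacent sections from each fox to the two media at random, and code the slides so that the analyst cannot tell them apart.
2. Mount uninfected tonsil in each medium to establish background, and choose an exposure that does not saturate the brightest cells.
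3. Select clearly green, well-separated cells at the first session and save their coordinates.
4. Store all slides together in the dark. Revisit the coordinates with the same settings, using a fluorescent reference slide to check for instrument drift.
5. Subtract local background from every reading. Calculate retention as 100 times the later intensity divided by the starting intensity. Keep cells that have faded completely in the analysis, since dropping them would flatter the medium.
6. Take the median retention for each fox, medium and storage time. Calculate the difference between media within each fox, and report the mean difference with its confidence interval, treating the animal as the unit of replication.

Proceed with the GFP channel alone and adopt the medium with better retention at four weeks. If there is no clear difference, use the one that is easier to handle.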